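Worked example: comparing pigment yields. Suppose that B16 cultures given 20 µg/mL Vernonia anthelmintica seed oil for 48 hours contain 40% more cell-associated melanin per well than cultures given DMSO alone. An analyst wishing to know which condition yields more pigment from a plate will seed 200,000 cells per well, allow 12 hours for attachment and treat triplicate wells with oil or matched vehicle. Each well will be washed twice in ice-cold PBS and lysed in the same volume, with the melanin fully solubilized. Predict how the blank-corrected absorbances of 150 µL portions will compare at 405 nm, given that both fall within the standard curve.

The quantity to follow is the melanin held in the cells of each well, which starts 40% higher in the treated cultures. Washing removes pigment secreted into the medium, but that was never part of the cell-associated amount. Melanin inside attached cells stays put in cold PBS, and there is no stated reason for one group to detach more than the other. Complete solubilization leaves no pigment behind in a pellet, and equal lysis volumes preserve the ratio as a concentration. Equal 150 µL portions then give the same optical path.

One possible concern is that the oil increases cell number, so that the extra pigment reflects more cells. That could matter for a claim about melanogenesis per cell, but it cannot alter this comparison. The analyst wants yield from a plate, and the 40% difference is already defined per well, however it arises.

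Residual oil could also absorb or scatter at 405 nm. To distort the result, it would have to supply an appreciable part of the melanin signal. At only 20 µg/mL before the medium is removed and the cells are washed twice, the amount carried into the lysate should be far too small.

The treated lysates should therefore give about 1.4 times the blank-corrected absorbance of the vehicle lysates, given a linear standard curve. For illustration, a control reading of 0.20 would correspond to about 0.28 with oil. The oil condition yields more cell-associated pigment per plate, and no normalization to protein or cell count is needed for that conclusion.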